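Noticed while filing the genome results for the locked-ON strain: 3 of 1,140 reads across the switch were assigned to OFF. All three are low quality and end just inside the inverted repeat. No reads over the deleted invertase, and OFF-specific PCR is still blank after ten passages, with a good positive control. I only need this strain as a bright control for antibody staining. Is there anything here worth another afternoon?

No, this strain is fine to use. Three reads out of 1,140 is about 0.3%, and these are just the reads I'd expect to be misassigned. The inverted repeat looks the same in either orientation, so a read ending inside it may never reach the sequence that distinguishes ON from OFF, and a few poor base calls can tip the alignment. A convincing OFF read would run through the repeat with good quality, unique sequence on both sides.

The stronger evidence all agrees. The invertase is gone, and a sensitive PCR with a working positive control finds no OFF after ten passages. Even if all three reads were real, a population that is 99.7% ON would make a perfectly good bright control.

I'll file it with the note, "3 of 1,140 reads assigned OFF, all low quality and ending within the repeat, considered ambiguous; invertase deletion confirmed; OFF PCR negative at passage ten." Then I'll start staining cultures from the early frozen stock, keeping the medium and harvest stage consistent, since those can still affect brightness with the promoter locked. I'd only reopen this if a distinct, reproducible dim population appeared, and then I'd check the staining conditions before repeating the OFF PCR.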